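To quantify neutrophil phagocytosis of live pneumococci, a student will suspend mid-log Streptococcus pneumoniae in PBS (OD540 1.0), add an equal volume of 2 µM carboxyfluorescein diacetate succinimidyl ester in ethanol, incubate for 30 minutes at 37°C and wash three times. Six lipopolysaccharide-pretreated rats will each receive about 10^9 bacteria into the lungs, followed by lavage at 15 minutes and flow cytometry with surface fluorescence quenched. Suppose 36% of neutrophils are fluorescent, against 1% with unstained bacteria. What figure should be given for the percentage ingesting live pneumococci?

The arithmetic gives 36% minus 1%, or about 35%, and quenching supports reading this as internalised fluorescence. The difficulty is whether the bacteria were alive when instilled.

The dye itself, at 1 µM final, is unlikely to harm them. However, it is supplied in ethanol and mixed with an equal volume of suspension, so the pneumococci spend 30 minutes at 37°C in about 50% ethanol. That is a disinfecting treatment. For the result to describe live organisms, most would have to survive, whereas viability should fall by many orders of magnitude. Washing afterwards cannot reverse this.

Fluorescence offers no reassurance about survival. Residual esterase activity or spontaneous hydrolysis can generate the fluorophore, which remains coupled to proteins in dead cells. A dose set by optical density would likewise count dead organisms. Nor can their uptake be assumed to match that of live bacteria, because ethanol damages membranes, denatures surface proteins and may alter capsule retention and complement deposition.

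No figure for ingestion of live pneumococci can therefore be given. The result supports only that about 35% of recovered neutrophils ingested ethanol-treated, almost certainly dead, pneumococci. The student should dilute a concentrated dye stock in DMSO into PBS, keeping final solvent at roughly 0.1%, and compare colony counts before and after labelling. Once survival and brightness are confirmed, the rat experiment can be run with a dose based on viable counts.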